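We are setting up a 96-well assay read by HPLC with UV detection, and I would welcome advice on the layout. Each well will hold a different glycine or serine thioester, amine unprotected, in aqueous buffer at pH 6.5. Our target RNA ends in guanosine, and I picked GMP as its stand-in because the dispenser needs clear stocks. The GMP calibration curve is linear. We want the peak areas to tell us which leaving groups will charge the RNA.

Fill the wells with guanosine itself, dropping to 2 mM, or lower if it stays cloudy. GMP's solubility comes at a price: its phosphate monoester greatly reduces diol acylation, probably by making the hydroxyls less acidic. Good leaving groups could therefore look dead. The nucleoside better matches RNA's diester-linked terminus, and very little reacts at its exposed 5′-hydroxyl.

Use 200 mM donor in 0.5–1 M MES, sample over at least a day, and divide ester peak areas by all guanosine-containing areas. This hasn't held uniformly across labs, so add paired GMP wells and retest winners on duplex RNA.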